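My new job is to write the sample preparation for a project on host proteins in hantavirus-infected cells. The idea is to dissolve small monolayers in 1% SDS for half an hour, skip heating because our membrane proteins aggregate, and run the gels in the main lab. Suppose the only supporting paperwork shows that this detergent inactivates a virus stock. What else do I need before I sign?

A pass like that comes from mixing free virus with detergent and titrating what is left. No infected cells enter the test, so it cannot speak for my samples. Hantavirus-infected monolayers can stay infectious after precisely the SDS treatment proposed. Viscous lysate might protect virus, but that is only a guess.

I have a better starting point in 0.5% NP-40 substitute. Applying 100 µl to a drained Vero E6 monolayer of about 240,000 cells for 30 minutes at room temperature leaves no detectable Tula, Andes or Hantaan virus. I still have to see whether it extracts our proteins, and whether our full buffer inactivates our cell load.

For the latter, I'll treat three replicates of our heaviest infected sample, filter out the detergent, and culture what remains, passaging anything negative. I need growth from both PBS-treated infected cells and processed uninfected lysate given a small virus spike, or my negatives mean nothing. One positive treated replicate rules the protocol out.

I'll budget over two weeks and sign only after a pass and biosafety approval.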